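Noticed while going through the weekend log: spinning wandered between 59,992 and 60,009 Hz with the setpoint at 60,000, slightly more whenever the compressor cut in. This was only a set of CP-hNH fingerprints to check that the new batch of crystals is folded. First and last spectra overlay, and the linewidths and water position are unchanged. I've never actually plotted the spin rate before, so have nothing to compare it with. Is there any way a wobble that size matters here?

No, that wobble is harmless here. Your largest excursion is 9 Hz in 60,000, or 0.015%, which is normal regulation for fast MAS. CP matching conditions are kilohertz wide, and the change in frictional heating amounts to hundredths of a degree. The overlapping spectra and unchanged water position confirm that the sample saw steady conditions, so go ahead and judge the fold from those fingerprints.

Spin stability matters more in long, rotor-synchronized recoupling or echo experiments, where timing errors can accumulate. A CP-hNH doesn't depend on that.

Save the plot as your baseline. If the excursions grow to many tens of hertz when the compressor starts, check the supply pressure, regulator and buffer tank.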